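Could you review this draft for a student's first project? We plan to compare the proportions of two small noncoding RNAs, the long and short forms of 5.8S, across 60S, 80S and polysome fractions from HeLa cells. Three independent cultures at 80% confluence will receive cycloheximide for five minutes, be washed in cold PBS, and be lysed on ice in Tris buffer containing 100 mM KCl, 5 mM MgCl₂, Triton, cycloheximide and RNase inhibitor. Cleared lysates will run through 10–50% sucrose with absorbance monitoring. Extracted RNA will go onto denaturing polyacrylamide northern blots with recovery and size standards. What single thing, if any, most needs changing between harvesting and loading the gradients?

The two forms of 5.8S differ by only a few nucleotides at the 5′ end and sit within a subunit of about three megadaltons. Handling is therefore unlikely to separate them directly. To distort your result, it would have to alter those ends or move substantial numbers of ribosomes between fractions.

Runoff could do the latter, since a ribosome translating five codons per second finishes a typical message in a minute or two. However, five minutes of cycloheximide arrests elongation, and the lysis buffer contains it too. Its absence from the PBS matters little during a brief, cold wash. Your 100 mM KCl and 5 mM magnesium should keep ribosomes associated, while ice and RNase inhibitor limit cleavage of the exposed mRNA between them. The 5.8S is much better protected than that mRNA, so serious degradation would probably show first as collapsed polysomes on your absorbance trace.

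Nuclear precursors could contaminate the 60S fraction, but Triton lysis with magnesium leaves nuclei largely intact for the clearing spin. Assembly also takes on the order of an hour or two, against a doubling time of about a day, so precursors make up only a modest share of large subunits even before nuclei are removed. Substantially extended forms will resolve on the gel.

The 80S peak will contain vacant ribosomes as well as translating monosomes. Higher salt would split the vacant ones, but would move their large subunits into your 60S fraction, changing the populations you set out to compare. Their presence only means that the 80S ratio should not be read as specific to translating ribosomes. Finally, unequal recovery largely cancels because both forms are measured in the same lane.

I see little risk that these steps would create or erase a meaningful difference in the long-to-short ratio. Nothing needs changing between harvest and loading, and the student can go ahead as drafted.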